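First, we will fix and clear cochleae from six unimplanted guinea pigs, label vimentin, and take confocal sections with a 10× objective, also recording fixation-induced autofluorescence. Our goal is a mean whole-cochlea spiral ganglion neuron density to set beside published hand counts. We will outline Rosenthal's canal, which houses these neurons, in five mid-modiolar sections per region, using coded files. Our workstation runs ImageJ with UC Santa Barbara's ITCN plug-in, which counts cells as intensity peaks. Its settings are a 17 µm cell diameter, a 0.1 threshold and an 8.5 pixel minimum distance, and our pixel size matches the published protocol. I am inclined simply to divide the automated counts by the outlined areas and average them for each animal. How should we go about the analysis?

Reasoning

ITCN records bright spots of about a chosen size, so its output is a neuron count only where neuronal bodies form those spots. Vimentin mainly marks glia and connective tissue, whereas fixation-induced autofluorescence shows the large, round neuronal bodies. The autofluorescence channel is therefore the appropriate input, and it is already being collected.

Neighbouring neurons might merge, or small glia might be counted. However, the neurons are roughly 15 to 25 µm across, far above the lateral resolution of a 10× objective, and a 17 µm filter favours them over glial nuclei less than half that size. The minimum distance is expressed in pixels, but matching pixel size preserves its physical meaning. Unimplanted cochleae also lack implant-related scar tissue to confuse detection. Occasional misses and double counts should have little effect on a mean.

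Sampling is similarly sound. Coded files limit bias in outlining, and a neuron appearing in two sections does not inflate density, because area is counted again too. Averaging within each animal correctly leaves six independent values.

The remaining step is the comparison with hand counts. Profiles per area scale approximately with the number of cells per volume multiplied by the sum of section thickness and the diameter of the object counted. For example, in a 5 µm section, counting 20 µm bodies instead of 10 µm nuclei gives 25 against 15, or about 1.7 times the density. Clearing and paraffin embedding also shrink tissue differently. An offset could thus arise even with perfect detection, and counting these same images by hand would not remove it.

Proceed with the automated counts on the autofluorescence channel, divide by the outlined areas, and report the mean and spread of the six animal averages. They will probably agree closely with manual counts of the same images. When setting them beside outside values, state the preparation, section thickness and counting criterion, since a gap between methods need not be biological.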